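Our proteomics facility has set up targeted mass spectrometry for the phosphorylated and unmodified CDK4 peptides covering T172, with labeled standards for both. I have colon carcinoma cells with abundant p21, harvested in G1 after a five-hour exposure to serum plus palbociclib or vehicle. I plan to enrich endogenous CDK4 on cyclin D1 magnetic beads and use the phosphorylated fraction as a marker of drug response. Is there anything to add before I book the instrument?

Book time for p21 and cyclin D3 enrichments from the same lysates as well. The antibody determines which CDK4 population you measure, however precise the spectrometer is. Palbociclib seems to leave phosphorylated CDK4 on cyclin D without p21, even though most of these complexes normally carry p21. Your planned marker may stay flat at a fully effective dose, with the decrease appearing only on p21 beads.

For each enrichment, use the standards to calculate phosphorylated peptide divided by the sum of phosphorylated and unmodified peptide. Report CDK4, cyclin and p21 recovery separately, and never substitute one enrichment for another. Judge drug response and set the dose from the ratio of phospho-pRb to total pRb in unfractionated lysate. A fall on p21 beads is only corroboration, because blocking CDK2 or CDK7 does the same.

Support for this behavior is limited to qualitative work in one line. Include cells kept in roscovitine throughout stimulation as a control for detectable loss, and test whether phosphorylated cyclin D1-bound CDK4 survives p21 depletion after palbociclib.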